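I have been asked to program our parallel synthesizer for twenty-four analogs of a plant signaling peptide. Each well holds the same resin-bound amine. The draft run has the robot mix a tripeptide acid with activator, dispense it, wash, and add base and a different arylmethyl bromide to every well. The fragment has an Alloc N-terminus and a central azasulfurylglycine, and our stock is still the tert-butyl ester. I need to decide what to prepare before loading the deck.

I must put Fmoc on the sulfonyl-bound hydrazide nitrogen before this fragment meets any activator. Automation leaves the chemistry unchanged: with that NH free, the acid can fall apart and pass along just its first residue. I could fill the whole block with chains that are mostly two residues short.

At the bench, I will combine the ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, holding it at 0 °C for an hour, then at room temperature for 18. I should budget for losing about a third through reaction and chromatography. Ninety minutes in 1:1 TFA/dichloromethane will provide the acid.

The robot can then run an 18-hour coupling in DMF with acid, DIC and HOBt at 1.25 equivalents apiece. I will insert an acetic anhydride cap, followed by two half-hour treatments with 20% piperidine, ahead of the bromide additions. Alloc will keep the terminus blocked throughout.

Experience with this chemistry is narrow, so I will also program a pause for test cleavage and LC-MS. Amine consumption alone cannot distinguish short chains from complete ones.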